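Sleep assays on mutant worms are supposed to tell us which genes sleep requires. I read that ceh-17 looks dispensable for total sleep in its distributed stock, although crossing to wild type exposes a deficit. An unrelated mutation, possibly in fln-2, conceals it. Evidently a strain's unrecorded past can decide the answer.

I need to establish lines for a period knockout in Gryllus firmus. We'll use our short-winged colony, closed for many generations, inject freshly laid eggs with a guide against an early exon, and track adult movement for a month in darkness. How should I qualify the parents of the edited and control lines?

Like the worm stock, ours is known for one trait and presumed ordinary otherwise. A resident clock defect would make controls resemble mutants, and I too would underrate a gene. Outcrossing alone wouldn't do, since it could just hide a recessive allele.

This is conjecture for our species, but white-eyed G. bimaculatus can carry a knockout-like period deletion that removes exon 2. Sequencing the target misses carriers, as only the intact copy is read.

I'll amplify the target and next exon from each virgin, with an unlinked quality control, and consider repeated target failure a candidate deletion. After confirming that the locus is autosomal, I'll run digital PCR against a single-copy autosomal reference. Animals near 0.5 stay out, and those near 1 with normal sequence go into single-pair matings.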